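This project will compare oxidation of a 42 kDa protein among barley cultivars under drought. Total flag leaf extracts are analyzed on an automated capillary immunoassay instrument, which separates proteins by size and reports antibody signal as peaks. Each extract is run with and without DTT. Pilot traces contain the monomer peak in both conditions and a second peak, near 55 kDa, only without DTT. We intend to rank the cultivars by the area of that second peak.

No ranking will be made until the second peak is identified. Our starting assumption is that it may be the Rubisco large subunit (RbcL), which is abundant at about this size and can give greater nonspecific antibody signal when unreduced. Its absence with DTT therefore does not demonstrate a linked form of the target, and its area might simply track Rubisco content.

First, we will run the instrument's total protein assay on unreduced extract and compare the position and shape of the two peaks. This will locate RbcL directly, since apparent sizes in capillaries can differ from those on gels. Second, as we lack a null line, we will run preimmune serum, an unrelated antibody and secondary antibody alone, all without DTT. We will also test Rubisco-depleted extract, confirming that the target monomer is retained. Third, we will look for monomer loss accompanying the extra peak.

The effect rests on limited evidence from membrane blots, so these controls must establish whether it occurs here. A peak that appears with control antibodies or disappears with Rubisco will be excluded as probable background.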